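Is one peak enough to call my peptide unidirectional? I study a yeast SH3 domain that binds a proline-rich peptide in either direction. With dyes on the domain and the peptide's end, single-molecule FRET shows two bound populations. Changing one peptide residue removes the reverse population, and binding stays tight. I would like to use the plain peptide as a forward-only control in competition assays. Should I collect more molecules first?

Measure the mutant complex with and without dyes in one independent assay before calling it forward-only. Even a terminal dye meets different surroundings in each direction and can destabilize just one. Together with a weak mutation, that can erase a peak whose orientation remains the majority without dye. Two wild-type peaks show only that both directions survive labeling, and forward binding can keep affinity tight. More molecules will not remove this bias.

NMR could serve, provided you can assign and quantify signals for both directions. Ideally, run labeled and unlabeled wild type too, but don't borrow a correction from them, since dye and mutation effects need not add.

Convert each reverse fraction f to odds, f/(1−f). Labeled mutant odds divided by unlabeled mutant odds give the dye bias. Unlabeled mutant odds divided by unlabeled wild-type odds give the mutation's effect. Moving the dye away from both interfaces adds a further check.

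Report the plain peptide's fraction. For now, it could be anywhere from near zero to nearly the wild-type value.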